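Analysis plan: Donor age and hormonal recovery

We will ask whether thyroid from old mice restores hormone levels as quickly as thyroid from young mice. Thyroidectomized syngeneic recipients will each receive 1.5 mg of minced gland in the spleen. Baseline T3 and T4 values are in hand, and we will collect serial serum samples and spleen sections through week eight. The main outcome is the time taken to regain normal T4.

An age effect is interpretable only if the preparation lets both groups engraft. Mincing to 0.2 mm seems to protect against hypoxia, but such pieces tend to vanish within a month, which could make both ages look equally ineffective. Splenic grafts regain blood flow in roughly two days, so injury from cutting probably matters more.

We will therefore trim all tissue to 0.7 mm and deliver it in 75–100 µL of 0.75% hyaluronic acid through a 20G needle. The pieces compress through the slightly narrower bore. If pilot animals bleed, both groups will receive 0.5 mm pieces through a 23G needle. Because support for these sizes is thin and varies among laboratories, the pilot will also check follicle survival across sizes at equal mass.

We will then compare recovery times by donor age, expecting successful grafts to normalize hormones at around four weeks. Follicles will be counted every 50–75 µm. An early dip will not count as failure, since numbers usually rise between weeks two and eight. A hormone fall after splenectomy will confirm the source.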